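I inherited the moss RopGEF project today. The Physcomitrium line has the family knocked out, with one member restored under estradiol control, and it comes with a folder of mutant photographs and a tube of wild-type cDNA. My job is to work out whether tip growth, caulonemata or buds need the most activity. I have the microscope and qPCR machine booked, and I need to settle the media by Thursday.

My instinct is tenfold dilutions, but every transition could sit under 1 nM, only a doubling apart. I'll pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. That window comes from just one other construct, so I may have to move it. I won't call anything saturated or unrescuable without a 1 µM plate, and if that adds expression or rescue, I'll explore 1 nM to 1 µM. I'll read thresholds from morphology, because qPCR may blur the low doses and expression may never reach the wild-type family total.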